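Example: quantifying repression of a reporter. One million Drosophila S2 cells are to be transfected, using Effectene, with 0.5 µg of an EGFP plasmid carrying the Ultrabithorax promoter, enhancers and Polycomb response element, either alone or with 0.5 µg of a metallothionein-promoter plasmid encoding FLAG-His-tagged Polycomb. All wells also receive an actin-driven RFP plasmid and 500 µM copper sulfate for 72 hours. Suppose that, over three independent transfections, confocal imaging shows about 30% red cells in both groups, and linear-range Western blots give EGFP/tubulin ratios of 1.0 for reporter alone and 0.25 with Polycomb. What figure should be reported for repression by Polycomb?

If I picture an S2 cell taking up these complexes, it usually receives all the plasmids together. Copper induces Polycomb within hours and stays present until harvest, so repression should still be operating at lysis. Any EGFP made before Polycomb accumulates will linger, which would slightly understate the effect.

My main worry is that this cell also receives extra DNA and makes an extra nuclear protein, either of which might lower EGFP nonspecifically. Could that give a fourfold drop? Even if uptake were strictly limiting, sharing it would at worst roughly halve the reporter dose. The unchanged 30% red fraction argues against a large loss of delivery or viability, although it says little about output per cell. Both groups experience the same copper, and one tagged protein is unlikely to cut general expression by three quarters while leaving red cells equally detectable. Untransfected cells add tubulin equally to both groups, so their contribution cancels.

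I would report about 75% repression, or fourfold, relative to reporter alone, with no correction for transfection efficiency. Polycomb is the likeliest cause of most of it. I would add an unrelated tagged-protein control and a reporter lacking the response element before claiming that the effect depends on that element.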